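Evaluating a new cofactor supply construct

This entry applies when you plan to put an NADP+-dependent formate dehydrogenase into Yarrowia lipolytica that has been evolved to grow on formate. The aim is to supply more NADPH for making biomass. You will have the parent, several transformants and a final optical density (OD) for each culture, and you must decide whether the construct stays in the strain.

1. **Compare strains both with and without antioxidant.** Grow replicates of the parent and at least three independent clones on formate, with and without 10 mg/L butylated hydroxytoluene (BHT). Oxidative stress can conceal a useful enzyme. In one evolved lineage, this construct gives nothing alone but roughly doubles final OD with BHT, which does not help the parent. That holds at low density on 300 mM formate and needs testing elsewhere.

2. **Match the solvent.** Vortex BHT in from a 10 g/L acetone stock. Give controls equal acetone so solvent effects cannot mislead you.

3. **Divide clone OD by parent OD in each condition.** A benefit was concealed if clones win with BHT and the ratio rises beyond replicate scatter. Equal improvement is general stress relief.

4. **Measure reactive oxygen species (ROS) in every group.** Labs differ on whether boosting NADPH raises or lowers them. Stain for 30 minutes with 20 µM dichlorofluorescin diacetate and read fluorescence per OD (excitation/emission 485/535 nm). Use glycerol plus formate if cells are scarce. This detects a change but cannot show that NADPH caused it.

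5. **Confirm that protection worked.** If BHT neither improves clone growth nor brings clone ROS clearly below the untreated parent's, try another protection, such as 10 µM menadione in precultures for six hours.

6. **Recognize the ordinary cases.** Repair or drop an unexpressed or inactive enzyme. Keep one that already delivers the predicted gain without extra ROS. If protected clones have ROS clearly below the untreated parent's but fail to beat the protected parent, investigate enzyme flux, ATP supply and assimilation.

7. **Keep constructs that win only with protection.** Overexpress SOD3 (superoxide dismutase) or GSR1 (glutathione reductase) alongside them. Remeasure ROS, since changes that lower it separately can raise it together. Adopt the strain once dry weight per formate consumed confirms the gain.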